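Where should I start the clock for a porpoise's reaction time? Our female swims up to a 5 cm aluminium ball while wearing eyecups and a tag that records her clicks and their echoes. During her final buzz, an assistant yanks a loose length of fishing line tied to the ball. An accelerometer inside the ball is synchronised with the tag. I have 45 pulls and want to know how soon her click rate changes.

Most people would start at the first accelerometer spike, but that could roughly double your answer. Loose line first tightens and swivels the ball, which shakes the sensor while leaving the echo almost unchanged. This can last about 100 ms, as long as the reaction itself.

Use her own echoes instead. Bandpass the audio at 100–250 kHz, take the Hilbert envelope, and plot the stretch after each click as a column in decibels, with range = sound speed × delay / 2. The ball traces a V as she closes in and it then outruns her. Start your clock at the apex, and drop trials with blurred or gradual turns.

Latency is the first 50 ms bin after that apex in which the share of lengthening click intervals beats chance. Get chance by swapping buzz-start-to-apex delays in 1,000 random trial pairings.

Keep the accelerometer for pull strength, calculated as gravity-free root-mean-square acceleration over 500 ms from the spike. That she misses the swivel is only an inference, so check that echo strength and slope hold steady during it.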